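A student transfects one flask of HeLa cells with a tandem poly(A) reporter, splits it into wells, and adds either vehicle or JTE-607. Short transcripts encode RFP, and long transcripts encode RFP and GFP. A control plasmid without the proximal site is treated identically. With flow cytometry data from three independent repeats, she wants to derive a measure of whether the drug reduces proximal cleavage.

A hasty comparison using transfected reporters can wrongly declare two cell lines alike, which is why such comparisons call for piggyBac integration. Here only HeLa cells are used, so transient transfection suffices.

If a fraction p of transcripts ends proximally, RFP tracks all transcripts and GFP tracks 1 − p. Thus RFP/GFP ≈ k/(1 − p), where the control supplies k. Subtracting the identically treated control's median log2(RFP/GFP) from the reporter's gives S ≈ −log2(1 − p). Calculate S(drug) − S(vehicle) for each repeat. Consistently negative values indicate reduced proximal cleavage.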